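# Choosing Slipids parameters for work near the POPC esters

In pure POPC bilayers at 300 K, the 2020 Slipids update reproduces headgroup and glycerol order better than the original, but sn-1 chain order worse, with spurious splitting at carbons C2 and C3. Its two esters also overlap in depth, whereas the original places the sn-1 ester deeper. Area per lipid is unchanged. If you validate the update by area alone, you miss a severalfold larger sn-1 order error and a shift in the groups against which you measure solute depth.

For work near the esters, take these steps.

1. Use the original POPC parameters, which better match experimental sn-1 order and bilayer thickness.
2. Set both cutoffs to 1.4 nm, with Verlet lists, particle-mesh Ewald and dispersion corrections. With the original, 1.2 nm performs similarly and costs less, while 1.0 nm inflates the area.
3. Report the remaining weaknesses. The original describes headgroup and glycerol order less well and misrepresents splitting at glycerol g1. Both versions misrepresent splitting at sn-2 C2 and C3.

To keep the update, first simulate solute-free bilayers with both versions for about 200 ns at identical settings. Compare per-hydrogen order parameters with same-temperature NMR values, segment by segment. Warning signs are a mean absolute sn-1 error near 0.03 rather than 0.01, differences above 0.02 between hydrogens on sn-1 C2 or C3, or matching mean ester depths. If the update passes, keep it. If only the original passes, use that. If both fail, examine topology, settings, sampling and analysis. This detects the problem without explaining it.

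Ester depth is a workable criterion, though expecting a deeper sn-1 ester rests on structural reasoning rather than direct comparison with measured depths.

A possible, untested explanation is that the glycerol refit distorts how the sn-1 chain leaves the backbone. A faulty or misassigned torsion near the sn-1 ester, in the release or just the topology used, could instead be responsible. The original avoids the defect either way.

The trade-off holds for solute-free POPC at 300 K in GROMACS with TIP3P water and 1.4 nm cutoffs. It isn't established for other lipids, mixtures or temperatures, nor is its effect on solute depth, contacts or partitioning. If your conclusions depend on chain-specific contacts, repeating key solute runs with both versions is a reasonable precaution.

For pure POPC near 300 K, choose the update for headgroup and glycerol order parameters, though matching them doesn't guarantee correct glycerol conformations. Either version serves for area per lipid or overall sn-2 order. When your question depends on the esters or the sn-1 chain, use the original.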